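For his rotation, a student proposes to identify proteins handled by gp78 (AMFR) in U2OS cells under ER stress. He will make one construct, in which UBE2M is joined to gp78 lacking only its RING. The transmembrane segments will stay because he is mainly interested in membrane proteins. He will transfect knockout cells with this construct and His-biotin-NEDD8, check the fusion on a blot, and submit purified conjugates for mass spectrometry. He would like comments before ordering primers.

He should order primers for two more fusions, one with the cytosolic CUE domain and one with CUE plus the E2-binding G2BR region. The construct he proposes would pass his expression check, but it labels poorly and gives no detectable modification of FAF2, a known membrane-anchored substrate. Both short fusions produce more total labeling and do modify FAF2. His interest in membrane proteins is therefore no reason to leave them out.

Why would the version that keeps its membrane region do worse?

Nobody knows. A compact fusion may transfer NEDD8 more easily, or the long one may fold badly, end up in the wrong place or hold UBE2M in an unhelpful orientation. CUE binds ubiquitin and might also gather ubiquitinated proteins in general, so extra labeling need not mean better capture of real substrates.

He should express all three fusions in parallel with tagged NEDD8 in his knockout cells, taking unfused gp78 as the baseline. Unfused UBE2M and a binding-defective fusion will expose labeling that needs no binding. Before submitting anything, he should blot for the fusions, total NEDD8 conjugates and FAF2 modification. If only the total goes up, he may be seeing background, or the fragment may lack the relevant binding site.

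Ideally, two active constructs then go through nickel and streptavidin purification to mass spectrometry. He should look for FAF2 and BAG6, discount gp78 peptides as probably coming from the fusion, and avoid judging specificity by the number of hits. New candidates need endogenous co-immunoprecipitation, a purified-protein binding test, for which gp78 without its membrane region works, and denaturing ubiquitination assays with and without gp78 overexpression.

The long fusion belongs in the comparison because the ranking rests on one benchmark and isn't established for substrates recognized inside the bilayer. Approve the project with three fusions, screening those that both raise labeling and modify FAF2, and redesigning if none does.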